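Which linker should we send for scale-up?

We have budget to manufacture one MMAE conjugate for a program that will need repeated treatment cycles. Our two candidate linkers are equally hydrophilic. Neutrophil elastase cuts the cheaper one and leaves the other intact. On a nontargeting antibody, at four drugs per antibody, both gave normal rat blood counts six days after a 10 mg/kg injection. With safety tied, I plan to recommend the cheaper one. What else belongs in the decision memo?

Hold the memo, because you haven't shown a tie. Counts after one injection seem mostly to reflect hydrophobicity, which your linkers share. Injury from protease cleavage appears to build over successive doses, so your cheaper candidate could pass this screen and still deplete marrow in use.

Confirm similar antibody exposure and nonspecific plasma binding, then give five or six rats per group vehicle or either conjugate, at 10 mg/kg intravenously, on days 1, 8, 15 and 22. Count neutrophils and reticulocytes before the day 8 and 22 injections and on day 29. That day, also collect sternum and femur to grade myeloid and erythroid cellularity. If money is tight, skip interim necropsies and keep every dose.

Base the recommendation on days 22 to 29. If only the cheaper conjugate suppresses counts and histology agrees, marrow safety favors the resistant linker. If both remain clean, cost becomes a more defensible tiebreaker. Evidence for this delayed effect is thin, but a month of dosing checks it for your own pair.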